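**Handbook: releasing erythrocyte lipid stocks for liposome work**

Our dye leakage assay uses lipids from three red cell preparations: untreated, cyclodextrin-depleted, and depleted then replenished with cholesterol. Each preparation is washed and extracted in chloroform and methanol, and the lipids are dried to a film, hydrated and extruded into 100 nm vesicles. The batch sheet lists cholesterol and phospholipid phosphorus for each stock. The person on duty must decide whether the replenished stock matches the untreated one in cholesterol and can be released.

A rushed sign-off would compare raw cholesterol concentrations and mistake a difference in extraction yield for a difference in composition. Use the ratio to phospholipid.

That ratio would be insufficient for intact cells headed for a deformability test. Such cells can regain all their cholesterol without regaining their rim domains or filterability, so they need live imaging of domain number and location. Here the lipids are dissolved and assembled afresh. Nothing of their arrangement in the cell reaches the vesicles, and chemical analysis is the right release test.

1. Check blanks and standards for both assays, because an error in either distorts the ratio.
2. Divide moles of cholesterol by moles of phospholipid, which cancels differences in the amount of material recovered.
3. Confirm that the depleted stock reads low, since otherwise there was nothing to replace.
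4. Compare the replenished ratio with the range of untreated replicates. Check both limits, because excess cholesterol also changes leakage.
5. Release the stock if it falls within that range, and record the ratio so that later batches can be matched.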